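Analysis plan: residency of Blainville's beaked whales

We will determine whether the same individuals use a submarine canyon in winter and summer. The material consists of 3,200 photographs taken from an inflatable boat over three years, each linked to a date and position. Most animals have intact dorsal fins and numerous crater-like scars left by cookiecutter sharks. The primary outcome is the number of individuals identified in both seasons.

Any photograph showing readable features will be eligible, with no angle or range cutoff. Slanting views can reveal the relief of craters, so accepting only side-on fins could make residents look like one-time visitors.

Scar image quality will equal focus (1, 4, 9) plus contrast (1, 3, 9), each ordered best to worst. Angle and fin visibility will be scored apart and will affect fin comparisons alone. Because the size of the benefit is unknown, we will match one year both with and without slanting views and count the extra confirmed identifications.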